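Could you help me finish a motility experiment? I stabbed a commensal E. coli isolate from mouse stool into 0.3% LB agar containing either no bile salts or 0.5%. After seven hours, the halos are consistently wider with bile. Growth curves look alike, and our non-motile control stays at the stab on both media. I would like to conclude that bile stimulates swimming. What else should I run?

Film the cells in liquid before drawing that conclusion. As little as 0.1% bile salts can make 0.3% agar softer, so unchanged swimmers may travel farther. Growth curves cannot reveal this, and non-motile cells may stay put in either gel.

1. Grow and keep cells in broth with or without bile. Compare the fraction swimming and their speed, calculated as path length over time. Let this result carry your claim.
2. Check your gels, since the evidence for softening is only qualitative. At assay temperature, compare how far identical beads sink into sterile plates in a fixed time. If bile plates are softer, raise their agar content until firmness matches, then repeat the assay at that and neighbouring concentrations, with and without bile.
3. Gently wash mid-log cells grown with or without bile, stab them straight into identical bile-free plates, and measure early. This removes the gel difference, but cells may recover, so equal halos would not exclude an effect during exposure.

For now, your data show increased spreading of unresolved cause.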